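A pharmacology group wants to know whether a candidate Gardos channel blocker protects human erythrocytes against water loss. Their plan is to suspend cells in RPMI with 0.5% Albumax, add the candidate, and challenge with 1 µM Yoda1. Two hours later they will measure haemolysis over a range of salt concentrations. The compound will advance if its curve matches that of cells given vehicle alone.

**1. What would a quick verdict get wrong?**

It could pass a useless compound as fully protective. In RPMI/Albumax, cells given this Yoda1 dose alone resemble vehicle for approximately 3 hours and become detectably dehydrated only near 6 hours. At two hours there is no measurable loss to prevent.

**2. How should the test be arranged?**

Run vehicle, Yoda1, blocker, and blocker plus Yoda1 from each donor at 37 °C. Read them at 6 and 24 hours as well as at 0.5 and 3. Verify the challenge separately in saline containing 2 mM calcium, where 1 µM should move the curve within 30 minutes. Since the delay is not widely replicated, first try Yoda1 against vehicle to find when the gap is large enough to use.

**3. When can protection be claimed?**

Fit each curve for C50, the tonicity producing half-maximal haemolysis. Score only times when Yoda1 alone clearly lowers C50 relative to vehicle. Protection means that the drop from blocker alone to blocker plus Yoda1 is smaller than that. Confirm it by measuring pellet water.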